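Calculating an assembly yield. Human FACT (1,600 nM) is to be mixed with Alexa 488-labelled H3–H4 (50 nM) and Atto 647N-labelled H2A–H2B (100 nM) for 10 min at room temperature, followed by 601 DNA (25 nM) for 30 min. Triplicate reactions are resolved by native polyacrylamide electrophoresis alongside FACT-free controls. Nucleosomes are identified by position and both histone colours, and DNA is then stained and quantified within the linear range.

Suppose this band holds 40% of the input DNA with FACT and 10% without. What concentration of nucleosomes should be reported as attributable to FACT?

I'll picture what a histone meets along the way. For the first ten minutes it is surrounded by a large excess of FACT, which shields its basic surfaces and discourages aggregation. Then 601 DNA arrives. Over thirty minutes, H3–H4 can settle onto the positioning sequence and H2A–H2B can join it. Once wrapped, the particle hides the surfaces FACT prefers, so it should be released and stay intact through loading and native electrophoresis. Without FACT, the same histone is more likely to stick to the first DNA it meets.

Could that haphazard sticking produce my scored band? Such complexes vary in charge and shape, so they mostly smear, run elsewhere or stay in the well. To erase the difference, they would have to collect 30% of the input DNA at precisely the nucleosome position, carrying both colours, specifically when a chaperone that suppresses them is present. That seems unlikely. Hexasomes also carry both colours, but usually migrate differently, while tetrasomes lack the H2A–H2B signal. A minor contribution is possible, but position and colour together are reasonable evidence of nucleosomes.

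Are there enough histones to support the number? Even counting H3–H4 as dimers, 50 nM supplies 25 nM tetramer, and 100 nM H2A–H2B is twice what that requires. Both comfortably cover the observed yield. The percentages also refer to input DNA, so material stranded in the wells doesn't inflate them.

With one nucleosome per DNA molecule, I get 0.40 × 25 nM = 10 nM with FACT and 0.10 × 25 nM = 2.5 nM without it. I'd report 7.5 nM nucleosomes attributable to FACT under these conditions, equivalent to 30% of the input DNA, with the total yield fourfold that of the control.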